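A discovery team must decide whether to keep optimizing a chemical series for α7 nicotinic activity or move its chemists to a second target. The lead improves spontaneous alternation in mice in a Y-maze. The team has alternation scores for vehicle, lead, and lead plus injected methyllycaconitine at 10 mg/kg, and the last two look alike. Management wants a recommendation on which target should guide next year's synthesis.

Scores reflect agonist binding in the brain. A competitor at concentration B, with dissociation constant K, alone occupies f = B/(B + K). It multiplies the agonist requirement by 1 + B/K, which equals 1/(1 − f). Methyllycaconitine may achieve only about 16% occupancy here, a 1.2-fold shift, so similar scores cannot justify abandoning α7. NS-6740 can approach 98%, or 50-fold. Evidence is limited and varies between laboratories, so measure f yourself as 1 − treated/vehicle specific radioligand binding in forebrain. Retest with a nearly saturating blocker before redirecting the chemists.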